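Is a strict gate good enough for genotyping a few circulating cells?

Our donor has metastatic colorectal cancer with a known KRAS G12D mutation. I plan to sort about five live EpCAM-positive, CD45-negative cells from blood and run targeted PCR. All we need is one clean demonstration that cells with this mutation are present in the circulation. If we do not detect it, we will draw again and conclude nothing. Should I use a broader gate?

You only need a positive finding from a few clean cells, and that settles it. CD45 exclusion does discard some real colorectal tumor cells, which matters when someone wants a count, a representative sample or evidence of absence. Those aims call for a leukocyte lineage channel and inspection of the additional candidates.

Here, cells sent to waste cannot undo a mutation found in the cells you kept, and you will not interpret a negative. Keep your EpCAM-positive, CD45-negative gate, and run the PCR with matched leukocyte and no-template controls.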